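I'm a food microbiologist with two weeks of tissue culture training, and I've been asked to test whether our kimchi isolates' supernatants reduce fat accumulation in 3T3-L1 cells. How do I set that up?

I'd treat the cells throughout differentiation and measure lipid with Oil Red O, alongside viability, since dying cells also store less fat.

Expand low-passage cells in high-glucose DMEM with 10% calf serum, splitting at about 70% confluence. Seed 24-well plates and wait until two days after confluence. Induce with DMEM containing 10% fetal bovine serum, 0.5 mM IBMX, 1 µM dexamethasone and 10 µg/mL insulin. After 48 hours, drop the IBMX and dexamethasone, then feed every two days until day 8. Practise once without supernatants, and add 2 µM rosiglitazone at induction if differentiation is poor.

Grow your isolates to similar densities, spin, neutralise, filter at 0.22 µm and freeze aliquots. A few percent MRS alone harms some cell lines, so use spare practice wells to test pH-matched uninoculated broth in twofold steps from 4% to about 0.06%. Test supernatants within the tolerated range, keeping doses where both broth and supernatant leave at least 90% of untreated viability over the full exposure. Add them at every feed. Include undifferentiated cells, untreated differentiated cells and matched uninoculated broth, your key comparison, which is only reliable while the broth-treated cells stay healthy.

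Fix in 10% formalin for 30 minutes, stain for 20 minutes with freshly filtered Oil Red O, wash, elute in isopropanol and read near 510 nm. Pipette gently against the wall, as adipocytes peel easily.

Run triplicate wells in three independent experiments, then check hits against matched lactate and by qPCR for Pparg and Fabp4.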